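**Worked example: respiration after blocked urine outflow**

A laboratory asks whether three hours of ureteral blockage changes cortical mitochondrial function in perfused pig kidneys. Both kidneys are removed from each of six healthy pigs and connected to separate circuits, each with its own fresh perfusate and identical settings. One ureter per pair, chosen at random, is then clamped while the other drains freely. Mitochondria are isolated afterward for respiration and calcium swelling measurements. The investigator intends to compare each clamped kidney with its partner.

Use the freely draining kidney as the control, and analyze the results as six pairs.

A partner kidney becomes a doubtful control when it stays inside an animal with an obstructed ureter. There it takes on extra filtration and receives circulating signals from the injury. After 14 days in mice, its mitochondria can be substantially impaired, so two similar kidneys may both be affected. Estimating the effect of obstruction then requires sham-operated animals.

Here, both organs left a healthy donor before either was clamped, and they share no perfusate. Neither signals nor workload can pass between them. Removal and perfusion may affect both, but those are the background effects that the comparison should cancel. Sham-operated pigs are unnecessary.

1. Sample the same cortical region from both kidneys after equal perfusion times. Isolate each pair's mitochondria together and assay them at equal protein concentration.
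2. Measure ADP-stimulated respiration with pyruvate plus malate and, separately, succinate plus rotenone, because a defect may appear with only one.
3. Record absorbance at 520 nm before and after calcium. Report the absolute values alongside (initial − final)/initial, since already swollen mitochondria may respond little.
4. Include EGTA and cyclosporin A controls before attributing low absorbance to permeability transition, because purity also affects scattering. Compare mitochondrial recovery as well.
5. Average the technical replicates, then calculate d = clamped − draining for each pig and endpoint.
6. Plot the six differences. If they show no strong skew or outlier, report the 95% confidence interval as mean(d) ± 2.571 × SD(d)/√6.

An interval that excludes zero supports an effect of clamping. A narrow interval around zero that excludes any meaningful change supports little or no effect, while a wide one leaves the question open. The conclusion applies to three hours of blockage in isolated, perfused kidneys.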